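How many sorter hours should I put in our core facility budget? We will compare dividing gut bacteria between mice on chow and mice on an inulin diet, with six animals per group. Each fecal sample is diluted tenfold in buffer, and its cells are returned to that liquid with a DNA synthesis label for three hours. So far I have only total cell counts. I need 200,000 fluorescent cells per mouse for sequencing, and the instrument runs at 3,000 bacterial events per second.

Add an equal volume of reduced BHI broth with hemin to your incubation liquid before you budget anything. In diluted fecal supernatant alone, expect almost no cells to take up EdU, and no amount of sorting will collect a population that is absent. The half-broth mixture labels roughly as well as broth itself.

Next, run an anaerobic pilot with 20 µM EdU for three hours at 37°C. The ratio rests on healthy mice from a single laboratory, so check both diet groups against pure broth. Your labeled fraction is positives divided by DNA-stained cells, minus that proportion in a clicked sample without EdU.

Then use time = target cells / (labeled fraction × event rate × recovery). Purely for illustration, a fraction of 0.05 and recovery of 0.5 would require 200,000 / 75 seconds, or about 45 minutes per mouse. Substitute your own measurements, because cohorts differ.

Judge each sorted fraction against its whole incubated community. Your diet comparison will concern which bacteria can replicate in the supplied medium, which may differ from which were dividing inside the mice.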